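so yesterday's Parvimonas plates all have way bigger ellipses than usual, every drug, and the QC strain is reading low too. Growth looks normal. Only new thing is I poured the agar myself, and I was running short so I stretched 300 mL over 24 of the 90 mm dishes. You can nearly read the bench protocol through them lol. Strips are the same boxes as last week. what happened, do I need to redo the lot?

Your agar is too thin, and yes, the lot needs redoing. 300 mL over 24 dishes is 12.5 mL each, which gives a depth of about 2 mm, half the 4 mm you need. With less agar to diffuse down into, the drug reaches higher concentrations and spreads further, so every ellipse is bigger and the MICs read low. That fits the QC shifting too while growth looks normal.

Don't report yesterday's values or try to apply a correction, since the error varies by drug and could make a resistant isolate look susceptible. If any have gone out, withdraw them and tell whoever is using them.

For the repeat:

1. Subculture the isolates and QC strain today, so you have fresh growth when the plates are ready.
2. Pour a measured 25 mL per 90 mm dish on a level surface, using your usual supplemented agar. You need 600 mL for 24 plates, so make about 700 mL to allow for losses.
3. Cut through a spare plate and check that it is 4 mm deep, within 0.5 mm, at both the centre and the edge.
4. Dry the surfaces, pre-reduce the plates and inoculate as usual, typically at McFarland 1. The same boxes of strips are fine.
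5. Incubate anaerobically for your normal time, usually 48 hours, with the QC strain alongside, and accept the results only if it is in range.

If you can get a bought plate or one from an earlier good batch, run the QC strain on that too. Should only your new plates still read low, check the recipe, supplements and pH. If both do, check the inoculum density and try a fresh QC culture.

Any leftover thin plates will do for purity checks if you use them before they dry out, but label them so nobody puts a strip on one. Next time you're short, pour fewer plates at full depth: 300 mL makes 12.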